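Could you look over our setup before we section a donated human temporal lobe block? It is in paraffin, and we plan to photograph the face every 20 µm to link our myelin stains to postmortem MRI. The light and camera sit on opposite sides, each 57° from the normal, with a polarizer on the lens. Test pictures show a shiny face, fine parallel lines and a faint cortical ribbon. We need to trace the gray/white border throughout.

Move your light before cutting further. You are exactly at Brewster's angle, which isolates the surface but lets knife marks overwhelm the anatomy. Keeping the camera fixed and the polarizer passing s-polarized light, raise the source a few degrees and tilt it toward the block. Try several heights on one face, backing off if submerged tissue appears. Keep the clearest setting short of that, even with some lines remaining. Then identify cortex anatomically, since gray and white may have swapped brightness. No standard offset has been established, so verify the border against a myelin stain.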